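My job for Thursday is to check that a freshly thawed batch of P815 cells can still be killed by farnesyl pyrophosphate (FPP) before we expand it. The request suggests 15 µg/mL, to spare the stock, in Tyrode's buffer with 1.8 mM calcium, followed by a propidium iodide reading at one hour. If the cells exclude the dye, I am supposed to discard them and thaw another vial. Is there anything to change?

I could end up throwing away good cells. P815 responds from about 10 µg/mL in plain saline with calcium added last, but can need several times that in Tyrode's, where 60–120 µg/mL gives clear killing. Survival at 15 µg/mL would tell me little.

Simply leaving calcium out won't do, since the killing depends on it. After two calcium-free PBS washes, I'll put 100,000 cells in each well in 80 µL of calcium-free saline with dye and at most 5 mM KCl. I'll add 20 µL of FPP for a series spanning 0–60 µg/mL, wait ten minutes, and start the reaction with CaCl₂ at 2 mM final. Then I'll watch fluorescence for an hour, including wells given each reagent alone.

I don't know that the pause helps. It might avoid precipitation, or the saline might just leave cells more fragile. Calcium- and magnesium-free HBSS also permits calcium-triggered death, but no dose saving is established there. I'll make up plain saline and keep the batch if it responds near the expected dose.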